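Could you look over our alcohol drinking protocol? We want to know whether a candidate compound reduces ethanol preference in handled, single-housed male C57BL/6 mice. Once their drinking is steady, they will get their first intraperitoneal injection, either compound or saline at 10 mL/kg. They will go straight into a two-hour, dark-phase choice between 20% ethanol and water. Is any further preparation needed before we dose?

Randomize the mice to compound or saline, balancing the groups for baseline ethanol intake, and test both groups in the same session. That comparison will answer your question, and your usual handling is reasonable preparation for it.

Extra preparation matters when male mice like yours choose between 10% sucrose and water in a short test. There, an unfamiliar injection makes them drink more water, which lowers preference even with saline, so they are given daily vehicle injections until water intake settles. Your bottles hold 20% ethanol and water, and a first saline injection is not expected to raise water intake in that test. You have no reason to add two weeks of injections.

Weigh both bottles before and after the session, and subtract the losses from matching bottles on an empty cage. Calculate preference as 100 × ethanol solution / (ethanol solution + water), using volumes. Report each volume as well, along with ethanol consumed per kilogram of body weight.

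Go ahead and dose as planned once baseline drinking is stable.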